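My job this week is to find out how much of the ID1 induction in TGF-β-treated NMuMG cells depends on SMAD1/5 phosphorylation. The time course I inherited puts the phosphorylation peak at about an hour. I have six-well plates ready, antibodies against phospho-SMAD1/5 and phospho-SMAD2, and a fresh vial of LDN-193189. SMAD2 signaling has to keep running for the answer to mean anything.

A TGF-β-induced phospho-SMAD1/5 band fades but persists under 1 µM LDN-193189, even though a BMP-induced band disappears. One unproven explanation is that TGFBR1 weakly phosphorylates SMAD1/5 docked on inactive ACVR1. If I relied on that vial alone, I could underestimate how much ID1 needs this arm. My plates will therefore get 1 µM LDN-193189 together with SB-431542 at 0.125 or 0.25 µM, far below the 10 µM that silences both arms. I will take the lower dose if it erases the induced band at one hour and leaves phospho-SMAD2 close to normal.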